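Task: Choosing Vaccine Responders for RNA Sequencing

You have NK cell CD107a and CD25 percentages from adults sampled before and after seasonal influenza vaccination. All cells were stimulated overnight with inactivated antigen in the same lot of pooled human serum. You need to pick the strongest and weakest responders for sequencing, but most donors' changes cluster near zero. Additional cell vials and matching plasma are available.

Likely cause: Anti-influenza IgG in the serum drives both markers at every visit, so your ranking may be mostly noise. CD25 cannot stand in for T cell help, since it needs IgG and type I interferon but shows no detectable need for IL-2.

Remedy: Reclassify donors before sequencing.

1. Deplete part of one serum lot with protein G, confirming about 95–98% removal by influenza ELISA.
2. Culture baseline and two-week cells for 18 hours in 10% intact or depleted serum, with and without antigen.
3. Subtract the controls, then rank donors by their gain in IFN-γ within each medium.
4. Rank cytomegalovirus-positive and -negative donors separately. Positive donors gain little antigen-induced IFN-γ and could otherwise fill your weak group.

If you want antibody responders, compare CD107a on identical baseline cells given each donor's earlier and later plasma, keeping vaccine types apart. An increase is plausible after intramuscular dosing, although decreases also occur.

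Verification: Experience varies between laboratories. Confirm the plasma effect's direction locally, and check that depletion lowers CD107a and CD25 while leaving IFN-γ intact.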